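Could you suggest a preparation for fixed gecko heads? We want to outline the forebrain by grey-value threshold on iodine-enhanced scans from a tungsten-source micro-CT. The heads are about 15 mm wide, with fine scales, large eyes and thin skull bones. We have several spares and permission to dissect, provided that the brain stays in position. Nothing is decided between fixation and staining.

Start by asking what else the X-rays must cross on their way through your target. When two highly absorbing masses flank a region, they leave the beam richer in penetrating energies. The software misreads this hardening as reduced density between them.

Your candidates are the lenses. In fish they soak up enough iodine to cause artefacts, which unstained scans don't predict. That rests on pilot observations, so treat it as a suspicion for geckos. If it holds, nearby forebrain could drop below your threshold and be cut from the outline.

Stain one spare intact, and another after removing both lenses. Keep that head moist, open the clear spectacle if your species has one, and nick the edge of the cornea. Cut the lens attachments and lift it out, leaving the eye cup so that nothing drags on the brain. A small fish's skull can stay closed, but scaly skin needs its own penetration trial, so scan at each stain change. If only the intact head shows orbital bands, remove the lenses from all the rest before staining.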